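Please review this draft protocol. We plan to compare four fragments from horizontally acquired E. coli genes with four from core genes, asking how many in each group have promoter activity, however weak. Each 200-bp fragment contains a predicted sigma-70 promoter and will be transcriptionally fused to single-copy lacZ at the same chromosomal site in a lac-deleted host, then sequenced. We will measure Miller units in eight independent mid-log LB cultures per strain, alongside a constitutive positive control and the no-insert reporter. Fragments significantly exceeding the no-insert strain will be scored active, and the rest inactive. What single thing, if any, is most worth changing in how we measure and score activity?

I need to distinguish a very weak promoter from none. Single copy, a shared site and sequencing take care of dosage, position and cloning errors, while the lac deletion removes host enzyme. Eight cultures should resolve fairly small differences. H-NS might silence the acquired fragments, but that is part of their behaviour in this host, provided I limit the claim to mid-log growth in LB.

The scoring rule then treats any excess over the no-insert strain as initiation within the fragment. For that to hold, the background must stay the same when I insert 200 bp. Does it? Background comes partly from transcription entering from upstream, and the insert becomes part of that RNA. It can terminate it, change its stability or alter access to the lacZ ribosome binding site.

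Suppose the empty reporter gives ten units. A fragment that cuts readthrough to three and contributes four from its own promoter gives seven, so I call a real promoter inactive. Another with no promoter stabilizes the readthrough message, gives thirteen and is called active. More replicates or a more sensitive substrate would only make me surer of both mistakes. Acquired DNA tends to be AT-rich, so these effects could also differ between my groups, and with four fragments each, one wrong call matters. An upstream terminator would help, but none is specified, and even slight leakage counts when any activity qualifies.

I need a baseline that retains each fragment's other effects. Changing two or three critical bases in its predicted −10 element should disable that promoter while leaving the transcript nearly intact. This could miss a second, unpredicted promoter, so high expression in both versions would remain unresolved.

The shared baseline carries a real risk of misclassifying precisely the weak promoters I want to count. I would give each fragment its own −10 mutant at the same site, and score activity by a significant excess over that matched control.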